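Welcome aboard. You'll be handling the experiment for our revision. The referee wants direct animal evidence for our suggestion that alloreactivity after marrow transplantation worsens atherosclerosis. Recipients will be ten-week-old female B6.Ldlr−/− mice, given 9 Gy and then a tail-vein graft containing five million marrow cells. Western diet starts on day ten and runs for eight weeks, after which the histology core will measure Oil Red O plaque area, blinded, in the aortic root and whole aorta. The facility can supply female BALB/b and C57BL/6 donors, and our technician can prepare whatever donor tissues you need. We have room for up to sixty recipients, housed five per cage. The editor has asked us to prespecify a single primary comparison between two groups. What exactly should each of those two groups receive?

The natural pairing is BALB/b marrow against C57BL/6 marrow, so let's ask what that would show. Both strains are H-2b, but they differ at many minor antigens, which is a reasonable model of a matched transplant. However, we would also be giving the groups genetically different macrophages and lymphocytes, and these backgrounds differ in inflammatory behaviour and atherosclerosis susceptibility. Although findings on this vary between labs, donor genotype could mimic or mask an effect of alloreactivity, so we need BALB/b donors in both groups.

What do we vary, then? Mature donor T cells drive the graft-versus-host response, and mouse marrow contains few, so marrow alone may provoke little across a minor mismatch. Depleting them from all the marrow and adding splenic T cells to one group gives us a clear contrast. We should purify those cells, since whole spleen would add B cells and myeloid cells too.

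Could the depleted marrow be rejected? MHC matching, 9 Gy and five million cells make outright failure unlikely, although more host cells may persist without donor T cells. Could disease get in the way? Sick mice may eat less and have lower cholesterol, which argues for a moderate T cell dose. Sex mismatch is no concern with all females, and eight weeks of diet should give measurable root lesions.

I am confident in this comparison, though less so in the T cell dose, which is a typical starting value. We will record weight and plasma cholesterol throughout and confirm donor chimerism in both groups. With thirty mice in six randomised cages per group and root plaque area as the primary outcome, controls receive five million T cell depleted female BALB/b marrow cells, and the experimental group receives the same marrow plus two million purified female BALB/b splenic T cells in the same injection.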